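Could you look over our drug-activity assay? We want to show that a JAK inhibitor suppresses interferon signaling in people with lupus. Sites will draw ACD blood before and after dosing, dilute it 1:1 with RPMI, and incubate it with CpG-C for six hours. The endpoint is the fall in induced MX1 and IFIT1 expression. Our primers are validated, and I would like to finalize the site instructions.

Those transcripts rise when stimulated cells release interferon and their neighbors respond, so your endpoint requires interferon production in the tube. CpG-C achieves that in isolated mononuclear cells (PBMCs). In six-hour ACD blood, however, expect mainly IL-1/NF-κB genes from it, as from the TLR8 oligonucleotide ORN-8L. You could have no induced signal to inhibit.

The most useful change is to switch to a small molecule, R837 or R848. Both induce interferon signatures in this matrix, with R848 also causing inflammation.

Then pilot the assay in your patients' blood, because this guidance rests on thin evidence from healthy adults and findings differ among laboratories. Include unstimulated wells, R848 to test production, and recombinant IFN-α to test responsiveness. If TLR9 is essential, titrate endotoxin-free CpG-C in blood and PBMCs from the same patients.

Calculate the percentage of MX1, IFIT1, ISG15, and RSAD2 that at least double over the unstimulated well. Do this separately for IL1B, IL6, TNF, and NFKBIA. Finalize the instructions only once your stimulus reliably raises the interferon set before dosing.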